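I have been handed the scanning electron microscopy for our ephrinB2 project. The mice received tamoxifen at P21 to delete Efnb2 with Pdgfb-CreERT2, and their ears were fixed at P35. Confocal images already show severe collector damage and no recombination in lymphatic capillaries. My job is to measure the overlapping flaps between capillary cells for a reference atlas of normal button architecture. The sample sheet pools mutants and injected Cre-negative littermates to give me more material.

A quickly pooled atlas could present damaged buttons as normal anatomy. These mutant capillaries retain Efnb2, but they empty into disrupted collectors, and two weeks of that can disorder their junctions with no further insult. Changing microscopes does not remove that dependence.

I will build the atlas from the Cre-negative animals alone, then measure mutant capillaries separately and compare values per mouse. Any difference would not demonstrate a role for the gene within capillaries. Since the evidence comes from stained juvenile ears, I must check whether the flaps themselves change.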